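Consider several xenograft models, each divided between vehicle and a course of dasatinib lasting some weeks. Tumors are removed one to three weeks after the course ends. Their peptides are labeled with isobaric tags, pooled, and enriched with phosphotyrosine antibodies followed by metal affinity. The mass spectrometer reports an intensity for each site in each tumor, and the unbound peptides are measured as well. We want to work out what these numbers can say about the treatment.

Write a site's intensity as I = L × B × F, apart from noise. Here L is channel loading, B is the model's baseline signal, and F is the treatment effect remaining at harvest.

The tempting argument sets F to 1, because plasma concentration falls as 2^(−t / half-life) and is negligible within days. But that equation describes plasma, whereas F belongs to tissue treated for weeks. Retained drug, adaptation or changed cell composition could each separate the two, though none is established. In practice, F can stay below 1 at dasatinib targets and their substrates for one to three weeks. These tumors are therefore worth analyzing, and the task is to isolate F.

1. Limit noise with four or five tumors per arm and model. Freeze them at once so that ischemia adds no further factor, and record size and collection delay.
2. Remove L by dividing by each channel's median in the unbound fraction. The phosphopeptide median contains F whenever many sites fall, so using it would divide away the effect.
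3. Remove B by taking log2(treated intensity / mean vehicle intensity) within a model. This estimates log2 F.
4. Test these values against zero across models, with Benjamini–Hochberg correction, and confirm the sign in each.
5. A suppressed kinase should take its substrates down with it. Seek negative values for Src family kinases with tensin, annexin and CDCP1, and run kinase enrichment on decreased phosphoproteins.
6. A dasatinib effect should extend to DDR1 and ephrin receptors and differ from that of an unrelated drug. Check whether size, protein abundance or immune content accounts for it.

Nothing here requires altered transcripts or arrested growth, so F can be low in regrowing tumors and without a shared RNA response. Nor does the derivation supply a decay rate. Evidence on duration is sparse, and timed harvests with tumor drug assays are needed to settle it and probe the cause.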